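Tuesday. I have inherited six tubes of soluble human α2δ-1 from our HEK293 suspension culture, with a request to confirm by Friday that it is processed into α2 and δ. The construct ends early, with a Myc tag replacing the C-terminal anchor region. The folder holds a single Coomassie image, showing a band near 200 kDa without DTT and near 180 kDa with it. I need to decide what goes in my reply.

That drop looks like δ leaving, but this sort of construct can shift just as far while mostly uncut, so I cannot confirm anything yet. I need to know whether the reduced species keeps its tail and its mass. I will blot for Myc with and without DTT, then get MALDI-TOF masses of reduced and untreated aliquots. Strong Myc signal at 180 kDa and an unchanged mass would mean mostly one chain. Real processing would remove the tag and about 11 kDa plus glycans. Today's reply will say that it is probably mostly uncleaved.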